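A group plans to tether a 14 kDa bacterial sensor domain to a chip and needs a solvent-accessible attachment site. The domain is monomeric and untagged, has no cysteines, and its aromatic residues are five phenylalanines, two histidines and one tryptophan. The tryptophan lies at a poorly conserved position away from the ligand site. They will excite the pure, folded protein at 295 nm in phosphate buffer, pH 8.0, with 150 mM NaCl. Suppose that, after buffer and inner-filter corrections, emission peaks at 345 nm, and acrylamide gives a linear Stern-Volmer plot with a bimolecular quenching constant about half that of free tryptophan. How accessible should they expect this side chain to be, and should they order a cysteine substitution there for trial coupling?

Excitation at 295 nm selects tryptophan, and this domain has only one, so both measurements should describe the position they want to use. A deeply buried indole usually emits around 330 nm or below, and one free in water at around 350 to 355 nm. A peak at 345 nm therefore suggests a largely hydrated side chain.

The quenching agrees. Half the rate constant of free tryptophan does not mean half buried, because attachment to a protein slows the fluorophore's diffusion and blocks some directions of approach. Even a well-exposed residue can give about this value.

If the site nevertheless proved buried, the likeliest explanation would be a polar pocket that shifted the emission to the red, combined with protein motions that admitted acrylamide. Each can happen, but penetration into a folded interior usually gives much slower quenching than this. A pocket open enough to admit acrylamide so readily would probably admit a small coupling group too. The linear plot fits a single accessible population, although it would prove little alone.

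There is also little room for a misleading signal. The protein has no tyrosine to produce tyrosinate emission in this region, and phenylalanine barely absorbs at 295 nm. Histidine can quench tryptophan, but should be mostly in its weakly quenching neutral form at pH 8.0, and a bimolecular constant already accounts for lifetime. With pure, folded, monomeric material, contaminants and unfolded protein are poor explanations.

An exposed tryptophan can still contribute to packing, and cysteine is shorter, so its sulfur may be somewhat less accessible. However, poor conservation and distance from the ligand site both favour a tolerated substitution, and the new thiol will be the only one.

They should expect a largely solvent-exposed side chain and order the cysteine substitution. In the trial, they should use freshly reduced protein cleared of reductant and confirm that the tethered domain still binds ligand. I am confident about the exposure and reasonably confident that the site will couple usefully.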